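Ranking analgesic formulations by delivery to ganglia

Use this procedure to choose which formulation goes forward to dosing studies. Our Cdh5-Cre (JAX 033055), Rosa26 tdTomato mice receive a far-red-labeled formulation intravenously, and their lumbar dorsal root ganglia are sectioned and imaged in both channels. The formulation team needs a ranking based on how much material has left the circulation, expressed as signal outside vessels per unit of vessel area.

1. Draw the vessel mask from CD31-stained tubes, including their lumens. This Cre line also recombines in nearly all sensory neurons of these ganglia, probably through passing embryonic activity. A tdTomato mask would count drug that reached neurons as intravascular and inflate vessel area, penalizing the best formulations twice.
2. Check the colony by staining ganglia from several untreated adults for NeuN and CD31 and recording the share of neurons that are red. The pattern is documented for only one strain and allele, so ours needs confirming.
3. Include reporter-negative littermates and confirm that vessels are red in reporter mice. These controls expose autofluorescence and failed detection, respectively.
4. Divide background-subtracted far-red signal outside the CD31 mask by the mask's area. Average within each mouse before ranking, because the animal is the replicate.
5. Recalculate any ranking made with tdTomato masks, since the order may change.
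6. Consider Tie2-Cre (JAX 008863) for future cohorts, because it leaves these neurons unlabeled. Keep the CD31 stain, as macrophages will still fluoresce.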